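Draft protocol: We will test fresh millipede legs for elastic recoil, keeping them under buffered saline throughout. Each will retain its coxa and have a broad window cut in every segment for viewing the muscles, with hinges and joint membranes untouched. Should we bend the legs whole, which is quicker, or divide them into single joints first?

Comments: Damage to a possible spring is the natural worry, but the windows avoid the hinges and membranes.

Testing whole legs does assume that a competing drive is absent, and a remnant can be enough, as when disabled calcium channels probably admit a trickle that keeps cells spiking. Ordinarily, a millipede's narrow coxa appears to hold in hemolymph, so bending creates pressure that imitates elasticity. But that needs confined fluid, and every segment here is open to the bath. Dividing the legs would remove no further pressure, so use them whole.

1. Hold each leg by its coxa.
2. Bend the chosen joint to a fixed angle and film its release.
3. Record prompt extension, if there is any, as elastic recoil.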